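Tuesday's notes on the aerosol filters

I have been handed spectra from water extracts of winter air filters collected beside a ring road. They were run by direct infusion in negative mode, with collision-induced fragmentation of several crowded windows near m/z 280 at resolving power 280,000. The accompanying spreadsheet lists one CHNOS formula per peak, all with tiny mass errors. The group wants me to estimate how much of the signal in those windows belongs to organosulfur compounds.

I could simply sum the CHOS intensities, but that assumes each peak has one composition. These peaks are about 1 mDa wide, enough to hide a P-, Cl- or F-bearing neighbor without looking lopsided. The search never allowed those elements, and a subformula filter would throw away their fragments. My sulfur total could come out too high.

So I need the raw lists, unassigned peaks included, recalibrated on water and CO₂ losses. I'll take every measured precursor-minus-product difference between singly charged ions in a window and compare it with a broad negative-mode loss library containing phosphorus and halogens. I'll start at ±0.2 mDa.

The matches that contradict the spreadsheet matter most. Sulfur losses should fall mainly on CHOS precursors, but if those precursors also repeatedly match P, Cl or F losses, beating decoys at several tolerances, I'll redo their assignments with those elements and report their signal as uncertain.

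This check has little validation, and I can't assume it transfers to aerosol, so I'll request higher-resolution scans of flagged peaks. Matches won't tell me each ion's share, and a precursor that barely fragments remains untested.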